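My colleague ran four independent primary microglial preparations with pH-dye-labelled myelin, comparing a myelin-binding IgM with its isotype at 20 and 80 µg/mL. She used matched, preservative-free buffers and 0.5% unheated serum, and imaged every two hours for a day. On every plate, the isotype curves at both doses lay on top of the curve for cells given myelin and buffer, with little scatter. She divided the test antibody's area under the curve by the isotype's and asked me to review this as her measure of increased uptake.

A hasty test-over-isotype result would mistake a lowered denominator for stimulation if the control IgM had pushed uptake below vehicle. That is not happening on these plates. Her isotype and buffer curves coincide at both doses, in the same cells and over the period she analysed. With T for test, C for isotype and V for vehicle, T/C = (T/V)/(C/V). Her C/V is close to 1, so her usual comparison gives the right answer.

I recommend that she finish as planned.

1. Keep the existing plates. They contain the necessary conditions at matched doses, the buffers exclude preservative effects, and the unheated serum supplies complement.
2. Keep the background-subtracted area under the curve as the outcome. Her imaging schedule covers both the first few hours, when primary microglia may begin to separate, and later accumulation.
3. Average replicate wells and calculate T/C at each dose within each preparation, since preparations are the independent units.
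4. Take the mean of the four log ratios, add and subtract 3.18 standard errors, and exponentiate to obtain a 95% interval.
5. List T/V and C/V alongside it, using the wells she already has. Intervals above 1 for T/C and T/V establish a specific increase, and here the two should closely agree. For dose dependence, test each antibody's vehicle-normalized slope against zero.
6. Follow a positive result with the routine confirmations. Enhancement should be lost with unrelated membranes and reduced by Fc blockade. Cytochalasin D can show that the signal requires internalization, though it says nothing about stimulation. A CNPase measurement in lysates should carry both controls, because their agreement applies only to the readout and duration she measured.

Nothing here calls for a replacement control IgM, a correction factor or a repeat of the experiment. I approve her ratio as the measure of increased uptake.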